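Certain mutations in HIV integrase are used to find out what its binding to viral RNA is for. The mutant particles mature badly, and RNA seems to be the explanation. But the altered surface also holds a host protein, INI1, and with both contacts gone we cannot say which mattered.

Now take a bacterium that suppresses its neighbours. Delete a gene for its iron-gathering pigment, and suppression stops. Yet the pure pigment may barely inhibit anything, because another antimicrobial activity has disappeared with it, possibly through common machinery. Both experiments break two things and blame one.

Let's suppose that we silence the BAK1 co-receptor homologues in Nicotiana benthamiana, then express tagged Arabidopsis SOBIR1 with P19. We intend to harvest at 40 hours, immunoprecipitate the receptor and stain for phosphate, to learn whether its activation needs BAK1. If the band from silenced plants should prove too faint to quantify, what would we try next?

You might pool more leaves, or even declare the faint band a success. But silencing, like those mutations, has a second effect. Where the virologist also loses INI1 binding, we also lose SOBIR1 protein. You couldn't deduce that direction, since killing SOBIR1's own kinase makes it accumulate. BAK1 may stabilise it, though that is unproven. Read the faint band as failed activation, and you credit BAK1 with phosphorylation missing from receptors that aren't even there.

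First compare receptor recovered from equal total protein. Then use an option that the integrase mutants don't offer, which is to separate the two effects. Leave the plants unsilenced and compete with their BAK1 using dominant-negative D416N or C408Y, alongside wild-type BAK1 and a neutral control. Confirm similar SOBIR1 levels, changing the inoculum if necessary. Stain with Pro-Q Diamond for phosphate, then Sypro Ruby for protein, and divide the first by the second. A lower ratio and less cell death than with wild-type BAK1 would support a signalling role.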